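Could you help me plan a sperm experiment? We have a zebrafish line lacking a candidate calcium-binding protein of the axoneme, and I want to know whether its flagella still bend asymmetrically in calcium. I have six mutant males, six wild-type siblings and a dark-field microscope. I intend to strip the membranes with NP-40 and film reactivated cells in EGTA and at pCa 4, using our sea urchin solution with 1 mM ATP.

Change the ATP first, because 1 mM will probably leave both genotypes motionless at pCa 4. Extra ATP speeds the beat but reactivates fewer zebrafish sperm, and in high calcium even 150–200 µM can abolish beating while EGTA controls still move.

Make a base of 30 mM HEPES-NaOH (pH 7.2), 5 mM MgSO₄, 50 mM potassium acetate, 1 mM DTT and 0.5% NP-40. Demembranate in 20 volumes of base with 0.1 mM EGTA, keep on ice and use within an hour. Reactivate in 10 volumes of base with 50 µM ATP, 50 µM ADP to reduce frequency variation, and either 0.1 mM EGTA or 0.1 mM CaCl₂.

The cutoff rests on limited evidence, so first try wild-type sperm at 50, 100, 150 and 200 µM ATP in both solutions, holding ADP constant. Whichever level gives the most steadily beating cells in calcium should serve for every group, however slow the beat.

Then film head-attached cells at about 100 frames per second, trace at least five frames across a cycle, and regress tangent angle on arc length. Compare absolute slopes between genotypes, and report the fraction beating too.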